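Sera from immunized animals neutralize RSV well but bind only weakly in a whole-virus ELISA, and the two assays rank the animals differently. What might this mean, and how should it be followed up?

Most likely, the assays are seeing different antibodies. Much of the potent RSV neutralizing activity targets prefusion F, whereas coated virus often displays largely postfusion F, along with internal and host cell proteins. Even untreated virus can lose most of its prefusion F after sonication or a few days at 4 °C, though strains may differ. Weak binding therefore doesn't undermine the neutralization result.

I would titrate the sera on stabilized prefusion F and postfusion F, each at 1 to 2 µg/mL, expecting prefusion titers to track neutralization better. Also test your virus coat with D25 and motavizumab. Weak D25 alone indicates lost prefusion F, so retry with unsonicated virus harvested that day. Two weak signals suggest too little antigen or overfixation. For confirmation, deplete sera with each protein and repeat the neutralization.

If prefusion binding is also weak, check that your secondary covers the species and isotype, test for G antibodies, and run heat-inactivated sera alongside preimmune controls to exclude complement effects and nonspecific inhibition.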